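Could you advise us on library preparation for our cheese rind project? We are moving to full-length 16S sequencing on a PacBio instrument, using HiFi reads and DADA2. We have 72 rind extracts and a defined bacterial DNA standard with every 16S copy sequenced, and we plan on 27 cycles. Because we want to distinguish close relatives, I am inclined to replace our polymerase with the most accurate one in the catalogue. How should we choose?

Choose by measuring chimeras in your standard. An unfinished 16S copy can prime on another species' gene, and HiFi sequencing will faithfully read the resulting hybrid. Catalogue accuracy describes base misincorporation and does not predict this. DADA2 corrects most base errors, but chimera removal is incomplete, and survivors can resemble the close relatives you seek.

Amplify the standard and a few rinds with your current enzyme and the candidate at 27, 24 and 21 cycles. Generate every two-parent chimera from the known 16S copies. Flag reads from the standard that fit a chimera at least three bases better than any single reference, then calculate 100 × flagged reads / total reads.

Score base errors in the other reads before and after denoising, and check what share of flagged reads your chimera filter catches. Favour few chimeras, provided denoised errors and yield are acceptable. Then fix the lowest workable cycle number and record a new quality baseline. Do not borrow enzyme rankings from short V4 amplicons, since they may not hold at full length.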